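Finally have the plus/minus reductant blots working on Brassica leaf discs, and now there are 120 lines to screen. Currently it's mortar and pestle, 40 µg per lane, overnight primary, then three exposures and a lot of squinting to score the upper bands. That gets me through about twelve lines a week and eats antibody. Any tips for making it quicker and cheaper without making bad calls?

I'd switch to plate extraction and screen unreduced samples only, saving the paired blots for hits. That should cover all 120 lines in two or three weeks.

1. Freeze equal leaf discs in racked tubes with steel beads and mill them cold. Add SDS buffer with 20 mM NEM to prevent disulfides forming during extraction. Equal area replaces the protein assay.
2. Run a pilot at 5, 10, 20 and 40 µg equivalents, choosing the lowest load that clearly shows your weakest upper band.
3. Use 26-well midi gels, about six per replicate, each with a positive reference, a reduced control and ideally a null. Keep the reduced lane apart, because reductant spreads.
4. Keep the overnight primary, but batch membranes in sealed pouches with 3 to 5 mL each. Stored cold with 0.02% azide, it often lasts three uses. Wash well before the HRP secondary.
5. Take one unsaturated digital image and score upper signal as a fraction of upper plus monomer. Check the Ponceau, since Rubisco can mimic or mask bands around 50 to 55 kDa. With some antibodies this background is stronger without reductant, so a clean reduced lane doesn't exclude it. If your band sits there, check before screening that it is missing from an unreduced null or survives Rubisco depletion.
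6. Repeat hits, borderline lines and a few negatives from fresh plants, with and without reductant.

Start with twelve lines you've already scored to check agreement and set cutoffs. Without a mill, use microtube pestles. Skip dot blots, which can't separate the forms.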